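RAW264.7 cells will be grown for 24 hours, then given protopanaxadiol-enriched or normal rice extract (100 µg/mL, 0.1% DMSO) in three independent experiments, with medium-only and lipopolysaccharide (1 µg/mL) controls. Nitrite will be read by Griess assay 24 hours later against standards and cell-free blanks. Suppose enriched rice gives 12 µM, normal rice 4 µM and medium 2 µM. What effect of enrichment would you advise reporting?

The medium-only control lacks the 0.1% DMSO present in the extract wells. However, RAW264.7 cells generally tolerate that concentration well, and both extracts contain the same amount. The solvent could contribute to the small gap between normal rice and medium, but it cannot explain the difference between the two extracts, which is the comparison that tests enrichment.

I would report that enriched rice extract raised nitrite by 8 µM over normal rice extract at 100 µg/mL, a threefold level (12 versus 4 µM), indicating greater nitric oxide production by otherwise unstimulated macrophages. Give the variation across the three experiments, with the medium and lipopolysaccharide values alongside for scale.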